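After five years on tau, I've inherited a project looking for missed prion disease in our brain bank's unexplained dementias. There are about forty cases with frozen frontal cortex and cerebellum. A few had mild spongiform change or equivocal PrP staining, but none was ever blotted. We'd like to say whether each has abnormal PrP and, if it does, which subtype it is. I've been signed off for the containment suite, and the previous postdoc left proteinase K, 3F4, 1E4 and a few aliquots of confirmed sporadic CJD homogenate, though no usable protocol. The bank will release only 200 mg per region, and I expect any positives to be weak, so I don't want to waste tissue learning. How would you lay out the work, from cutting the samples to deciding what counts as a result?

I'd screen both regions by proteinase K (PK) Western blot, then concentrate weak or negative samples. Practise first on your CJD homogenate diluted into negative brain to establish your detection limit.

- Cut 50 mg per region, favouring grey matter, with fresh disposables. Make 10% homogenates in PBS without protease inhibitors, and aliquot.
- Adjust an aliquot to 0.5% each NP-40 and deoxycholate in 100 mM Tris, pH 6.9. Digest with 50 to 100 µg/ml PK for an hour at 37 °C, stop with 2 mM Pefabloc and boil in sample buffer. It remains infectious.
- Run 0.5 to 1 mg tissue equivalent on 15% gels beside negative brain and type 1 and 2 standards. Probe with 3F4, including some undigested sample.
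- For weak or negative samples, precipitate 200 µl of homogenate with sodium phosphotungstate, digest and reblot. Try 1E4 after 5, 10, 25 and 50 µg/ml PK, treating controls identically, for the ladder of variably protease-sensitive prionopathy.

Call positives only on reproducible, characteristic resistant fragments, since residual full-length PrP suggests incomplete digestion. The unglycosylated band is 21 kDa in type 1 and 19 kDa in type 2, and they can coexist. Assign types only at doses where the controls read correctly, normally 50 µg/ml or more, because mildly digested type 1 may show a 19 kDa band with 1E4. Subtyping also needs histology and codon 129, so reserve 20 mg for PRNP sequencing.

Leave samples whose signal fades by about 25 µg/ml untyped, though if clearly stronger than negative brain they may contain PK-sensitive abnormal PrP. Report negatives as "not detected", and send suspicious cases for RT-QuIC at your national surveillance centre, which may also supply typing standards.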